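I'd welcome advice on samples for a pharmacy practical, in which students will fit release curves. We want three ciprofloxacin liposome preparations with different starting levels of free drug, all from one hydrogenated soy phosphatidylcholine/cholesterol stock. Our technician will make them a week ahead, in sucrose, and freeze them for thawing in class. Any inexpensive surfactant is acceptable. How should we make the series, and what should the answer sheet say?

Your students will measure the samples after a treatment that is meant only to store them. Storage can reshape a formulation, though, and additives that look interchangeable in solution can respond quite differently to it. Choose by price or by fresh behaviour, and the class may get lumpy suspensions, or correct curves that your answer sheet marks as too slow.

Sucrose doesn't protect these liposomes with every surfactant. Polysorbate 80 agglomerates them on freezing, while polysorbate 20 and Brij 30 do not, a difference that remains unexplained.

Use 12.5 mg/mL drug and 90 mg/mL sucrose, with polysorbate 20 at 0.05%, 0.1% and 0.2%, for roughly 10%, 15–20% and 35% free drug. Equilibrate for thirty minutes and freeze 1 mL aliquots in liquid nitrogen. Have students thaw at room temperature, vortex and start promptly. Take the answer sheet's values from a thawed trial set. It should say that surfactant mainly changes the intercept, and that the encapsulated remainder, crystallised by freezing, releases at roughly half the unfrozen rate.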